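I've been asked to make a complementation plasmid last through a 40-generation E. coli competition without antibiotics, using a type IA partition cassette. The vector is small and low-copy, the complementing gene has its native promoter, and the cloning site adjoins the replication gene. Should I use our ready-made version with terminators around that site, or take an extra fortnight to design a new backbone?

The ready-made version looks insulated, but only against transcription. Anything that silences by spreading along DNA ignores stop signals for polymerase, and on a compact plasmid it soon meets something essential. ParB could run from parS into the replication or complementing gene. I might then lose the plasmid or its expression, and misread the resulting fitness as failed complementation.

I'll design the backbone. The full cassette, parS included, goes between two symmetric, high-affinity lac operators, with the origin and all other genes outside. I'll also put lacIq on the plasmid, because operators supplied only by the host's repressor won't do. Occupied operators probably stop ParB, though the evidence is indirect, so I'll confirm retention against the matched cassette-free vector at 20 and 40 generations. Both that check and the competition must run without lac inducers.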